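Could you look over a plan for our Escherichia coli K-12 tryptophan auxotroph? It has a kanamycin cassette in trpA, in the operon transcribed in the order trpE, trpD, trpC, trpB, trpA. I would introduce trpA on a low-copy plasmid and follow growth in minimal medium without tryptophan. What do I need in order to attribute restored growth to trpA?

Ordinary complementation will do. Rescue becomes ambiguous when an insertion silences later genes in an operon, because a plasmid carrying only the disrupted gene can bring back a downstream protein as well. Your gene order puts trpA last, so there is no silenced downstream product to restore, and no reason to blot for one.

Grow the wild type, mutant, empty-vector strain and complemented strain from washed inocula, with and without tryptophan. If the trpA plasmid restores growth without the supplement and the empty vector does not, attribute the rescue to trpA.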